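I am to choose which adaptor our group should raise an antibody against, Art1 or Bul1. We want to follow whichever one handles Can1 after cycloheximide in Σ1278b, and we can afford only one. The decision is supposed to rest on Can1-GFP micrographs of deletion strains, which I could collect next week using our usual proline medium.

The purchase depends on a deletion showing a phenotype, and that depends on what I feed the cells. On proline, neither Art1 nor Bul1/2 seems necessary, though the evidence is sparse. I could end up advising against both antibodies. On ammonium without Can1 substrates, the response requires Bul1/2 and proceeds without Art1.

Would I lose the TORC1 stimulus by leaving proline? No, cycloheximide boosts Npr1 phosphorylation on ammonium too.

So I'll prepare minimal medium with 10 mM ammonium sulfate and no arginine, lysine or histidine. Arginine would engage Art1, and the other two might. I'll also make sure our GAL1 construct encodes wild-type Can1, since E184Q would point me toward Art1.

For the supporting images, I'll grow the parent, art1Δ, bul1Δ bul2Δ and the triple mutant on galactose, add 3% glucose for an hour, and compare three hours with and without 50 µg/mL cycloheximide.

Of our two candidates, Bul1 belongs to the required pair. I'll recommend that antibody and specify substrate-free ammonium medium for the work that uses it.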